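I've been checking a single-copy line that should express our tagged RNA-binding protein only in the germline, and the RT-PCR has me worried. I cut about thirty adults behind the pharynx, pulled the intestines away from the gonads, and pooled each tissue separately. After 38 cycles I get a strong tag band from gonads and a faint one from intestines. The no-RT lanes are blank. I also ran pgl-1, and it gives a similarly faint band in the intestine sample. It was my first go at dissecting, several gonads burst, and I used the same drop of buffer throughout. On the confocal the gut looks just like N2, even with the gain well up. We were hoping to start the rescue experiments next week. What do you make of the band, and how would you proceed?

The band is almost certainly gonad carryover. Germline-specific pgl-1 appears at a similar level, gonads burst into shared buffer, and 38 cycles will detect traces. With the gut also looking like N2, nothing here suggests leaky expression, so start the rescues next week.

If you want a cleaner result for the paper, repeat it alongside them:

1. Dissect a few worms per fresh drop, discard any with burst gonads, and rinse each intestine through two clean drops.
2. Use qPCR or about 28 to 30 cycles, with pgl-1 and a gut marker such as ges-1.
3. Compare the ratio of tag to pgl-1 between tissues. Similar ratios mean carryover, while a clear excess in intestines would justify smFISH against the tag.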